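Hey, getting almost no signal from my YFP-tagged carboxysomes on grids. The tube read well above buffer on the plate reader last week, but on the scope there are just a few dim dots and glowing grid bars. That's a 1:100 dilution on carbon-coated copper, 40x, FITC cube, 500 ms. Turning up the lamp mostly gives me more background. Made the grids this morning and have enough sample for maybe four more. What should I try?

My best bet is that too few carboxysomes are reaching the film. A 1:100 dilution may be very sparse, especially if the carbon wasn't glow discharged. YFP also dims on drying, and carbon quenches fluorophores lying against it. The glowing bars are probably reflected or stray light, which more lamp only increases.

Before using another grid, put 1 to 2 µL of stock under a coverslip, with your 1:100 dilution under another, and check one of today's grids in the TEM, staining it if needed.

- If the stock shows bright dots but the grid is nearly empty, it's concentration or sticking. Glow discharge for about 30 seconds, then apply 3 µL of a 1:10 dilution in storage buffer for 2 to 5 minutes.
- If the grid has plenty of particles, you're losing fluorescence or not collecting enough. Image wet in buffer at about pH 8, before any uranyl stain, since acid quenches YFP.
- If the stock is dim or just glows evenly, check the scope with fluorescent beads, then suspect the prep. A plate reader also counts free YFP, so pellet a small aliquot as in your purification and see whether the signal comes down.

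For the first new grid, combine the fixes: glow discharge, use 1:10, rinse once in buffer and mount wet with the carbon facing the coverslip. Use a 60x or 100x oil objective if available, because numerical aperture matters greatly here. A YFP cube helps, though FITC should work. Close the field diaphragm to within one square to exclude the bars, focus on a neighbouring square to limit bleaching, and try 1 to 2 seconds at moderate lamp power. Set the display contrast on the film, as bright bars can make autoscaling hide real dots.

Use the second grid to adjust concentration, going undiluted if necessary, and save two. If particles are plentiful but still dim, try Formvar/carbon with the sample on the Formvar side.

If you plan to find the same particles in the TEM, drying or staining after wet imaging can move them, so check that patterns of neighbouring dots match in both images before using your last two grids.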